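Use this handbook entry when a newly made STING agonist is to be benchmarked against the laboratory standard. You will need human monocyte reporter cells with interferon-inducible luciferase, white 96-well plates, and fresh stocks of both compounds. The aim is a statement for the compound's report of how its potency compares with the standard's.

1. Prepare plates for both 8 and 24 hours. The gap between two agonists can grow dozens of times over that span, and a lone endpoint gives no sign of it.
2. Dilute widely enough to absorb a 100-fold EC50 shift. A midpoint is unreliable unless its curve includes both plateaus.
3. Perform three independent repeats, divide the standard's EC50 by the new compound's at each time, and test for a change in the log ratio. This separates drift from day-to-day scatter before you spend effort on kinetics.
4. If the ratio drifts, take a later reading to learn whether it steadies. Then compare onset, for instance by blotting phosphorylated STING over 0.5–6 hours at each EC80. Note the hour that defined those doses, since they can move too.
5. Limit the explanation to your evidence. Given a lag, it is fair to write that slower activation likely plays a part. Declaring that the compound forms a partly inhibited STING assembly goes too far, as sluggish entry or binding at low concentration might produce the same delay.
6. Enter each ratio with its hour, so that readers compare like with like. Use a single value for the window only when the two agree within error.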